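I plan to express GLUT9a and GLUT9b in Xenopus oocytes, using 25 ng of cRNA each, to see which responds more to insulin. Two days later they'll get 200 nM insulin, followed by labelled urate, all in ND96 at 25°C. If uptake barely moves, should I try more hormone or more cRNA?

You're injecting only the transporter, so the oocyte supplies the signalling. A borrowed pathway can respond weakly in a medium chosen just to keep cells healthy, making its target look unregulated. Here the endogenous insulin receptor is working in ND96, where GLUT9a can appear inert and GLUT9b the better responder.

Change the buffer first. Even ND96's 2 mM K⁺ can hide a severalfold response, probably by limiting signalling, and raising insulin to 1 μM won't rescue it. Express as usual, then rinse into ND96 with its KCl replaced by NaCl for both 30 minutes of insulin pretreatment and 60 minutes of uptake. Run ordinary ND96 alongside, with untreated and water-injected controls in each buffer.

Removing K⁺ also leaves GLUT9b with the higher baseline, so GLUT9a can lead in fold response while gaining about as much urate. Subtract background, and report stimulated minus basal uptake beside each fold change.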